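An arch of tissue in the upper fruit fly brain is thicker in males. It and other enlarged regions ignore the traditional anatomical boundaries, so measuring standard compartments overlooks the strongest differences between the sexes.

Similarly, a resistance gene can greatly reduce yellowing in a virus-infected plant while barely affecting leaf curling. A combined severity score is dominated by the curling and understates the protection. Both measurements blend something that differs with something that doesn't.

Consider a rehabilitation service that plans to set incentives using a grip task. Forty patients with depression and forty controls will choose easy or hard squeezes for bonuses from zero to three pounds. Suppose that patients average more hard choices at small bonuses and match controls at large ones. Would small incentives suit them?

That would not follow. The diagnostic group is a predefined compartment, and anyone who always chooses hard is, like the curling, a part that never moves. Such people can be roughly three times as frequent among patients, creating apparent low-reward eagerness while covering a high-reward deficit in the others.

Published results are mixed, so check by plotting individuals and counting always-hard responders in each group. Fit the mixed model both with and without them. Unlike separating symptoms, excluding people selects on the outcome and itself lowers the mean. If the fits disagree, report both how often each group responds inflexibly and how the flexible participants differ.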